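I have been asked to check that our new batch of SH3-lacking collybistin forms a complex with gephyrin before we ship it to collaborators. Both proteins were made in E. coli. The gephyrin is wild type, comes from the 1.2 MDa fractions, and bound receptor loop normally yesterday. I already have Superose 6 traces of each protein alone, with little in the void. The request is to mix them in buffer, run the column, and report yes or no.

Is there any reason a simple mixture would make good collybistin look bad? That happens when the gephyrin consists of isolated trimers. Their E domains probably cannot dimerize readily, and they need brain lipids to give a complex that lasts through the column. My tube, however, comes from the 1.2 MDa fractions. These are higher oligomers, which assemble with this form of collybistin in plain buffer, and yesterday's binding result argues that they are folded. The requested test is therefore the right one, and I have no need to add lipid or prepare another pool.

I will combine the proteins at about 17 µM each, give them half an hour on ice, and spin the sample. Then I will run Superose 6 in reducing Tris at pH 7.5 with 150 mM NaCl and overlay the trace on the two I have. If the void peak grows and a gel shows both proteins in it, I will report that the batch forms the complex and pack it for shipping.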